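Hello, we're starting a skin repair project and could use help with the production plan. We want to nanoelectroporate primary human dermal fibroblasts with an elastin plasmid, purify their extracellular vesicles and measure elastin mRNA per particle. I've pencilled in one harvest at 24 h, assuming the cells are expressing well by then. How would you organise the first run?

Split that run into six fractions, collecting and replacing the medium every 4 h. In nanoelectroporated human mesenchymal stem cells, vesicle mRNA peaks around 8 h and drops rapidly, although release peaks later and cellular expression stays high. Waiting a day dilutes their loading. Your fibroblasts' timing is untested, so assume neither that peak nor delayed export.

Count each fraction's particles and run RT-qPCR on DNase-treated vesicle RNA, with controls lacking reverse transcriptase to expose plasmid. Harvest future batches across the elastin mRNA peak, including peak release if those vesicles still contain transcript.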